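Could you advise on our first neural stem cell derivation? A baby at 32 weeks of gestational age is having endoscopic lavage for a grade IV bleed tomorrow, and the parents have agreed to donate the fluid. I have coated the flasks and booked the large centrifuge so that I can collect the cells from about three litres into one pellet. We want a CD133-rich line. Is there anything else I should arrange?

Call the surgeon today and ask for the opening draw of bloody cerebrospinal fluid in its own labelled 50 mL syringe, before irrigation starts. Found your line on that sample only, pelleting it at 370 × g for 10 minutes. Leave the three litres out. Despite their volume, washings generally produce cultures less than half as rich in CD133-positive cells at passage 3, so one combined pellet would probably weaken your line. Few infants underpin this advice, so consider growing the washings separately and comparing at the same passage.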